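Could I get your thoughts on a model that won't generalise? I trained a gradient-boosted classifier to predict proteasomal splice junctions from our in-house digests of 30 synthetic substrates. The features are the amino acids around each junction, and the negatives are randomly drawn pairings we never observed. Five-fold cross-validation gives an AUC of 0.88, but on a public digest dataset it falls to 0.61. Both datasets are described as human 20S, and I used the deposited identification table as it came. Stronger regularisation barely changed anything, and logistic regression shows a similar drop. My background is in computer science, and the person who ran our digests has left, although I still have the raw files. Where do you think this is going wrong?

I suspect the 0.88 is inflated by leakage. Peptides from one substrate share sequence and often the same junction, so random folds let either model memorise your 30 substrates. Regularisation cannot fix that.

I would check these in order:

- Collapse duplicate junctions and cross-validate with whole substrates held out, grouping overlapping sequences together. If AUC falls towards 0.61, you have explained most of the gap.

- Rebuild the negatives identically for both datasets, matching substrate, fragment lengths, gap and orientation. Random pairings may let the model learn only cleavage or detectability, and unobserved products are not necessarily absent.

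- Compare substrate lengths. Spliced products of short substrates often include the substrate's first or last residue, probably because end fragments need only one cut. Your model may be learning those arbitrary ends, so retrain and test on internal products only, if enough remain.

- If grouped performance stays high, suspect incompatible labels. Spliced identifications depend heavily on the search method and can include synthesis impurities or ambiguous junctions. Ask a proteomics colleague to reprocess both sets of raw files through one pipeline, such as invitroSPI, with any no-enzyme controls. Exclude junctions already present in faulty precursors in those controls, since their digestion products mimic splicing. Treat isoleucine and leucine as indistinguishable when mapping, and keep only uniquely located junctions.

- Compare digestion times and proteasome types, since human 20S covers both standard proteasomes and immunoproteasomes, then test on matching subsets.

Start with the grouped split, which takes an afternoon, and bootstrap by substrate for confidence intervals. If everything settles near 0.6 after cleaning, pool the harmonised datasets, because more varied substrates will help more than further tuning.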